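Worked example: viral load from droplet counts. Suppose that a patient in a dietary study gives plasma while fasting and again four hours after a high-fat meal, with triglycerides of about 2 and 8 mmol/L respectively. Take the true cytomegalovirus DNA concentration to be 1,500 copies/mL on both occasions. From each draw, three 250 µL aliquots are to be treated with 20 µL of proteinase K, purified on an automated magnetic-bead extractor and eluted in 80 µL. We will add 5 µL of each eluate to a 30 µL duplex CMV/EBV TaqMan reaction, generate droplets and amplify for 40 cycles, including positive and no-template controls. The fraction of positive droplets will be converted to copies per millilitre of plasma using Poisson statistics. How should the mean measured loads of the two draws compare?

Let's start with what reaches the droplets. Each 250 µL aliquot holds 375 copies, and we test 5 of the 80 µL eluted, giving about 23 copies per reaction at full recovery. Three aliquots supply about 70 copies per draw, so counting alone gives each mean an uncertainty of roughly 12%, and their difference roughly 17%.

Now we ask what the extra fat does during extraction. Proteinase K digests apolipoproteins as well as viral proteins, so it could destabilise chylomicrons and release lipid that fouls the beads. At 8 mmol/L we have about 7 mg/mL triglyceride, or under 2 mg per aliquot. That is diluted into lysis buffer, normally containing detergent and chaotrope, and followed by alcohol washes. DNA is highly charged and has little reason to enter the fat. We would need to lose around a third of it selectively to see a clear difference, which is unlikely at this lipid load. The fat also occupies under 1% of the plasma volume, so displacement is negligible.

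Next we consider whether carried-over lipid could disturb the droplet oil and surfactant, the polymerase or the fluorescence. With raw plasma this would be a fair concern, but we are adding washed eluate at one sixth of the reaction volume. Mild inhibition would only dim positive droplets, which still count as long as they clear the threshold. Substantial carryover would tend to show up as poor droplet numbers or blurred clusters.

We should therefore expect the two means to agree within sampling error, with no systematic effect of the meal. Both should be near 1,500 copies/mL, or similarly below it because extraction recovery is incomplete. A gap of 20 to 30% in either direction could readily arise by chance.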